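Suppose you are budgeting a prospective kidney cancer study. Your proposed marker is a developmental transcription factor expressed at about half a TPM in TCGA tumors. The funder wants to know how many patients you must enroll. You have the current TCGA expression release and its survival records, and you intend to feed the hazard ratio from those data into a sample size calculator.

Your budget will inherit any weakness in that hazard ratio. For 80 percent power at two-sided 5 percent significance, you need roughly 7.85/(ln HR)² deaths, with HR expressed per standard deviation, and more if expression correlates with covariates. Halving the log hazard ratio quadruples the study.

For a gene this faint, processing alone might do that. Standard quantifications can correlate at merely 0.4 or so. We know little about how often this happens, so test your marker.

Take Xena's STAR and legacy RSEM values, both already logged, and name your primary source before opening the outcomes. Keep primary tumors from patients found in both. Compute Spearman and Pearson correlations and how often the median split agrees. Center each source, divide by its standard deviation, and run identical continuous Cox models on those patients.

Show the funder the agreement, both estimates with intervals, and the enrollment each implies, dividing required deaths by the expected proportion dying. If conclusions conflict, retain the primary estimate and say that it is processing-sensitive. Never choose the source that makes the study cheaper.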